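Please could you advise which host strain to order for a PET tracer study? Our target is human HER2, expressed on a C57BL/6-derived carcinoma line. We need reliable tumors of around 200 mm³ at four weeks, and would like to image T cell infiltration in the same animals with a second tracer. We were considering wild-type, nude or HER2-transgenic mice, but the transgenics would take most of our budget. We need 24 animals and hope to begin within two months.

I'd order the human HER2-transgenic mice on a C57BL/6 background. They are largely tolerant to human HER2 and have an intact T cell compartment, making them the best fit for both tracers. Check that the strain carries human ERBB2 rather than rat neu, and that it won't develop spontaneous tumors during your study.

Wild-type mice see human HER2 as foreign, so tumors may regress or grow out with reduced expression. They can also make anti-HER2 antibodies that compete with your tracer. Nudes should give reliable tumors, but lack the conventional T cells you want to image.

Ask about availability now, because recovery from cryopreservation usually takes three months or more before any expansion. A lab with a live colony may be quicker and cheaper, though you should allow for transfer paperwork and quarantine. Ask for about 28 to 30 mice to cover failed tumors and a small pilot.

In that pilot, compare 0.5 and 2 million cells subcutaneously in 100 µL, since many C57BL/6 carcinomas pass 200 mm³ well before four weeks. Implant over the shoulder, away from liver, kidney and bladder signal, and confirm HER2 and CD8 staining at harvest. Inject the shorter-lived tracer first and allow about ten half-lives before the second.

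If cost or timing rules out transgenics, test eight to ten wild-type mice now, as some HER2 lines do grow in them. Give these isotype control, and a second group one 200 µg intraperitoneal dose of depleting anti-CD8 (clone 2.43) at implantation. This can prevent early rejection while letting CD8 cells return and infiltrate by about three weeks. It may not carry over to your line and won't prevent anti-HER2 antibodies, so check CD8 recovery in blood and tumor, and that leftover antibody doesn't block a CD8 tracer. I'd proceed with either group, preferably undepleted, if at least 80% have growing, infiltrated, uniformly HER2-positive tumors at four weeks with little serum anti-HER2 antibody. Otherwise, validate the HER2 tracer in nudes and the T cell tracer in wild-type mice bearing the parental line, reserving a few transgenics for dual imaging.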